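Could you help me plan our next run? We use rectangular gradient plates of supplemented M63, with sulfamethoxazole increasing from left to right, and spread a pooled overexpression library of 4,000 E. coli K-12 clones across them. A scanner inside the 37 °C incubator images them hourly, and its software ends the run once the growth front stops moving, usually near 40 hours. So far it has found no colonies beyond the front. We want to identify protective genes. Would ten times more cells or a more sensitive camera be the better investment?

Before spending on either, turn off the automatic stop and run for seven days. Your gradient poses the same problem as a zone around a drug spot. The front is formed by cells in tolerable concentrations, while resistant clones beyond it may be partly inhibited and need days longer. Sulfonamides cause this delay, although 48 hours serves for other classes. Extra cells would grow just as slowly, so treat your existing runs as inconclusive.

1. Check coverage. Cells per clone under selection equal (cells plated / number of clones) × (selective band area / plate area). Estimate the band just beyond the front for your own geometry, and aim for dozens of cells per clone. Ten million cells with a band covering 2.5% of the plate gives about 60.

2. Include plates of the parent carrying empty vector, with identical induction and run length. Gradients flatten over time, and spontaneous mutants arise, so some late colonies will be background.

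3. Keep the plates from drying, save the 48-hour image, and score on day seven. Do not shorten this because the clones grow well without drug, as that does not predict the delay.

4. Use your hourly images to plot library colonies minus control colonies beyond the front. A week is a working figure from spotted plates, with no known minimum, so check that your curve has levelled off and extend the run if it has not.

5. Sequence inserts from up to about 48 colonies per plate. Require at least two separate colonies before calling a gene.

6. Mix each candidate 1:500 with the control strain, repeat the full-length run, and test four colonies beyond the front. Recovering the candidate three or four times is strong confirmation.

If the region stays bare for the whole week, report that no resistance was detected under these conditions, bearing in mind that very small effects can go unseen.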